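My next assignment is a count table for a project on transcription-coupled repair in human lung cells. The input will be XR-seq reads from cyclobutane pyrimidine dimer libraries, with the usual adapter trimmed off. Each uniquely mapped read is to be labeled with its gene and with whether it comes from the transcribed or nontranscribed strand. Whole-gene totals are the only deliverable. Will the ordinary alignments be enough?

I do remember a difficulty with this kind of library. Short reads tend to stop right before a genomic copy of the 3′ adapter's first three bases, probably because mispriming lets the trimmer mistake insert for adapter. If I were locating 3′ incisions or examining the sequence around them, I would drop every read with that triplet in its downstream reference flank.

My table, though, asks only which gene and which strand. A read that is a few bases short still comes from the same strand and the same neighborhood, and genes run to thousands of bases. The exact endpoint isn't part of my answer.

So the job is the familiar one. I'll intersect the unique alignments with the gene annotation and set aside ambiguous overlaps. Reads oriented opposite to the annotated gene come from the transcribed strand, and those oriented with it come from the nontranscribed strand. I'll total both classes per gene, using the trimmed alignments just as they are.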